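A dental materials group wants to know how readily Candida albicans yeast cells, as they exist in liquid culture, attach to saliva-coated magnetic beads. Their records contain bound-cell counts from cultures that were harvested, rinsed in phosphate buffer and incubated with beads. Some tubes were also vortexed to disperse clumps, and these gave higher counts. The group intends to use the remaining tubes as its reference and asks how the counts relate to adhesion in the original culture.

Grow the cells in buffered medium and assay them straight from the flask, without centrifugation. The reason follows from how a count arises.

Let U be the binding of undisturbed cells. Force is thought to expose amyloid-forming segments in Als adhesins, which then cluster into patches of high avidity. If pelleting and resuspension multiply binding by p, and subsequent vortexing multiplies it by v, then:

S = U × p

V = U × p × v

Ignoring buffer chemistry, the group has measured S and V. Their ratio gives v, but p cancels, so a response to vortexing cannot show that rinsed cells were at baseline. With Als5p displayed on S. cerevisiae, one spin and gentle resuspension can make p roughly 1.7. That estimate has a narrow basis, and although C. albicans responds to vortexing, its p needs measuring. U must therefore be obtained directly.

1. Remove the need for rinsing by growing cells in the assay medium, for example synthetic medium with 50 mM MES at pH 5.5.
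2. Determine density on a disposable aliquot. Dilute gently with matching medium if needed.
3. Swirl only enough to suspend the cells, and slowly transfer 1 mL to each tube.
4. Leave one set untouched (U). Spin a second at 3,200 × g for three minutes and resuspend it in the same medium (S). Treat a third likewise, then vortex for one minute at 2,500 rpm (V). Use triplicates from at least two cultures.
5. Add one bead per ten cells and shake at 170 rpm for a fixed period of at most ten minutes. By about fifteen minutes, shaking contributes its own activation.
6. Capture the beads magnetically, wash once gently, and release cells in 1 M NaOH for twenty minutes. Remove the beads and convert OD600 to cell number using your own calibration.

Report U as the reference, noting that it includes cell-to-cell aggregation. S/U gives the harvesting artifact, and V/U gives total inducibility.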